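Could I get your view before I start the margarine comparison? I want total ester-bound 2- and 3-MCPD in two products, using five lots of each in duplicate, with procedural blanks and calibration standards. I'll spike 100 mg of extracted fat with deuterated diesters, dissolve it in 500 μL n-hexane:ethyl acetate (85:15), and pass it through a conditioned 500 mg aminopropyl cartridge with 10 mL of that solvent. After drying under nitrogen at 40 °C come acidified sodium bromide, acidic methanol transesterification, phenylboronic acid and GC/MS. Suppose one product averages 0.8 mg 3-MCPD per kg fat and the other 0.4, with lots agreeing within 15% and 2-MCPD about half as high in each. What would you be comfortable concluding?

Let's follow the esters through the cartridge, since that is where we could lose them. Aminopropyl silica holds monoacylglycerols through their two free hydroxyls. MCPD diesters have none and run with the triacylglycerols. Monoesters have one and behave much like diacylglycerols, which 15% ethyl acetate in hexane elutes. Ten millilitres is many bed volumes for a 500 mg cartridge, so both should come through.

Our deuterated diesters correct for diester losses, though they would miss selective monoester retention. To manufacture a twofold difference, however, we would need to lose half the bound MCPD from one product and almost none from the other. Monoesters are usually the minority in refined fats, and should elute anyway, so that is implausible.

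Could we instead be making 3-MCPD from glycidyl esters? The acidified bromide converts those to bromopropanediol esters before methanolysis, and GC/MS distinguishes the resulting derivative. With extracted fat and a cartridge cleanup, little salt should remain to supply chloride. The matching twofold difference in 2-MCPD also supports a real difference in the fats.

With clean blanks and all values above the quantification limit, we can comfortably conclude that, across the sampled lots, the first product contains about twice as much ester-bound MCPD per kilogram of fat: 0.8 versus 0.4 mg of 3-MCPD, and about 0.4 versus 0.2 mg of 2-MCPD, expressed as the free diols. That gap comfortably exceeds the 15% lot variation. Go ahead as planned, and multiply by each product's fat fraction if you want to compare the margarines as eaten.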